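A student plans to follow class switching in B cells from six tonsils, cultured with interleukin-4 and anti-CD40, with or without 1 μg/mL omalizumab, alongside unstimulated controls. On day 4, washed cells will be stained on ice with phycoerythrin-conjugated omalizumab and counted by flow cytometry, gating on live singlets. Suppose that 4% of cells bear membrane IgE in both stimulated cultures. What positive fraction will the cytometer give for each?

Let's follow a B cell that has just switched. As its membrane IgE reaches the surface in the treated well, it meets omalizumab at about 7 nM. That is around or above the antibody's dissociation constant, and binding with both arms strengthens its grip on a membrane. The little IgE secreted by day 4 is unlikely to soak up the drug. Our cell therefore spends hours to days with its IgE largely occupied, and may internalise some of it.

Now we wash it and put it on ice. Free drug disappears, but bound drug leaves slowly in the cold, and delivery of fresh IgE to the surface essentially stops. We then add fluorescent omalizumab, which needs exactly the same site on Cε3. Most sites would have to reopen during a stain of roughly half an hour to restore the signal, which is unlikely. Since membrane IgE is already fairly dim, our cell will probably fall below the gate.

Could its neighbours stain falsely by carrying soluble IgE on the CD23 that interleukin-4 induces? That should contribute little, because omalizumab recognises CD23-bound IgE poorly.

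We should expect about 4% without omalizumab and far less with it, probably near the unstimulated background, although the exact residue depends on occupancy and gating. That would look like suppressed switching despite identical true fractions. We should stain with an anti-IgE verified not to compete with omalizumab, controlling for CD23-bound IgE, and confirm masking by briefly adding unlabelled drug to untreated stimulated cells on ice before staining.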